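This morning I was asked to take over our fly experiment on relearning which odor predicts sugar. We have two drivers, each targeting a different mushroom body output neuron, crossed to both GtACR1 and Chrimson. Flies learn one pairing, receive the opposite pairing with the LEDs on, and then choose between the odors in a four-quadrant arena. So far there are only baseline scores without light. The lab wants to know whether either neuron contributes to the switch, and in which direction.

The customary plan is to turn the LEDs all the way up and trust a null as decisive. That assumes more light gives more effect. Yet a silencing or activation phenotype visible in dim light can disappear at maximum, and activation can even flip sign. No number of flies at one dose would show me that, so my priority is several doses, each with its own controls.

First, I'll use 1, 5, 20 and 100 percent, separately for each driver and opsin. If an effect turns up only at one end, I'll extend the range where I can.

Second, I'll log irradiance at the flies, pulse frequency, duty cycle and duration, changing only intensity. Mean irradiance is peak irradiance times duty cycle. I can't borrow percentages from an arena with another diffuser.

Third, genetic controls will run at every dose, because their own reaction to light can shift. Illumination stays within the reversed pairing.

Fourth, I'll take the experimental mean minus the control mean at each dose, with a confidence interval, and correct for multiple comparisons. To claim that doses differ, I need the genotype-by-dose interaction. A lone significant dose won't do.

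Fifth, I'll examine walking, since flies impaired by strong stimulation give meaningless choice scores.

Sixth, I'll repeat any effective dose with fresh flies, ideally recording the neuron at doses that did and didn't work.

I shouldn't assume dim is best, either. Full intensity works for some neurons, and the evidence for lost effects is thin. Opsin and membrane properties, network feedback and light itself are all possible causes.

My report will show every dose. A replicated effect in dim light alone supports a contribution under those conditions. I'll reserve "not required" for negligible effects across the series with verified inhibition. If I manage only one dose and see nothing, I'll say that nothing was detected there and a role remains possible.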